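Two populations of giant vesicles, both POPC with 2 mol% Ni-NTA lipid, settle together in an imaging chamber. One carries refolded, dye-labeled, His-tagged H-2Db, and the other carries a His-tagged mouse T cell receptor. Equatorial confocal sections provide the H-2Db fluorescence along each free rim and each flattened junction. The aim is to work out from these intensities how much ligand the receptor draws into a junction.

Begin with what a pixel records. After background subtraction, mean intensity is proportional to protein density. A junction contains two unresolved membranes, so without redistribution its intensity is I(free A) + I(free B). Enrichment is therefore

R = I(contact) / [I(free A) + I(free B)].

Equal coats that merely overlap look twice as bright and yield R = 1, as a lipid dye should.

Next, any bond across the gap traps diffusing molecules and raises R. The receptor is only one possible partner. Refolded, labeled class I MHC can also bind itself across vesicles, perhaps because membranes align molecules and let weak interactions cooperate. Thus R above 1 cannot by itself identify receptor binding.

To isolate self-binding, remove the receptor and measure H-2Db alone at unchanged loading, across three or more preparations. Another protein cannot substitute, since many, including CD2, do not accumulate alone. The effect is documented by only one laboratory, which makes your own baseline essential.

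Finally, a mixture contains both Db–Db and Db–receptor junctions, and pooling them credits self-binding to the receptor. Color the populations differently and report each class separately.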